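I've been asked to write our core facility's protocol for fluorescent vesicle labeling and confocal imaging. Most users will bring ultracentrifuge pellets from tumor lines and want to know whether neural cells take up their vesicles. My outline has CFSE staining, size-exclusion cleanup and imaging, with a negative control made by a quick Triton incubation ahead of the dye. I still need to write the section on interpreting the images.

Ordinarily I'd write "subtract the lysed control," but that could wipe out users' signal. Ultracentrifuged 231-Br vesicles handled this way still yield puncta, with no obvious fading, even when dye-only wells are dark. Other users' pellets might as well.

I'll require matched mock and Triton eluates, compared by particle count, fluorescence and electron microscopy, then imaged at equal volumes in replicate wells. For lingering signal, I'll suggest longer lysis with more detergent, as an attempt that needs rechecking. Only controls reaching dye-only levels will qualify as blanks. Otherwise, our reports will say "cell-associated CFSE-labeled material."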